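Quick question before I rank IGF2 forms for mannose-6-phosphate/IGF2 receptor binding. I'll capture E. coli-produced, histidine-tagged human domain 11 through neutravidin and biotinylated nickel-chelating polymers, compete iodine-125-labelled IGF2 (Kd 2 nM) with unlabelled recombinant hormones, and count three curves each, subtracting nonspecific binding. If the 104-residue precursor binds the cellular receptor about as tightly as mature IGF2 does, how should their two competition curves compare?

Let's imagine we get the wrong ranking despite clean replicates and low nonspecific binding, and work backwards. The step those controls cannot see is our substitution of domain 11 for the whole receptor. Domain 11 supplies the main IGF2-binding site, but neighbouring regions, particularly domain 13, strengthen binding. If the precursor's extra 37 residues made or disrupted contacts there, our plate would miss that.

How much would it take? Losing a contribution shared by both hormones weakens both and leaves their ratio unchanged. We need an effect that differs severalfold between them. Since we are assuming equal affinity on cells, the precursor would have to bind domain 11 differently and have that difference almost exactly cancelled by the rest of the receptor. That is possible, but both carry the same folded binding core, so similar binding in both settings is the simpler expectation. Nor should the absence of glycans on bacterial domain 11 matter much, because IGF2 recognition is a protein contact, and the 2 nM tracer affinity indicates a functional site.

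We could also be misled if much of the precursor were misfolded. Its curve would move right, but a threefold shift requires about two-thirds to be inactive, which is unlikely for a properly purified, characterised preparation.

So we should expect nearly overlapping curves on a molar axis, with similar slopes and the same lower plateau. With tracer and captured sites well below 2 nM, both IC50 values should be around 2 nM, and we should rank the two forms as roughly equal.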